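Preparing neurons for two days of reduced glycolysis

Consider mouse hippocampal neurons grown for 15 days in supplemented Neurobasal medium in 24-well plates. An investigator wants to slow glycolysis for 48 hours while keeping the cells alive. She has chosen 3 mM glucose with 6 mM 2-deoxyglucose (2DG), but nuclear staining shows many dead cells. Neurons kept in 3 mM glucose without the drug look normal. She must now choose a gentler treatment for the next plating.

The natural first move is to halve both sugars, reducing the drug while preserving the competition. Expect this to kill more neurons. At one glucose to two 2DG, death rises as absolute glucose falls, whereas 10 mM glucose with 20 mM 2DG can leave survival at control levels. Tolerance of 3 mM glucose alone does not establish that it is enough once the inhibitor is present.

Simple competition suggests a reason, although it remains untested. Glucose flux is

v = Vmax × G / (Km + G + Km × D/Ki),

where Vmax is maximal flux, G and D are the glucose and 2DG concentrations, and Km and Ki are their respective half-saturation constants. Halving both sugars halves the numerator but leaves the lone Km in the denominator untouched. Because transporters have millimolar Km values, flux falls, perhaps below what survival requires.

The investigator should therefore search upward in concentration.

1. Expose cultures to glucose alone at 10, 6 and 3 mM for 48 hours.
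2. Alongside them, test glucose/2DG at 10/20, 6/12 and 3/6 mM. Pair each with a control containing the same glucose and mannitol instead of 2DG.
3. Score death as the fraction of Hoechst-positive nuclei that are also propidium iodide-positive. Compare the pairs across independent preparations.
4. Choose a mixture without added death and confirm survival daily for three or four days. If cells die, try raising glucose.
5. Demonstrate inhibition in the chosen mixture, for example by a reduced NADH/NAD+ ratio at about two hours.

The supporting evidence is sparse, so the direction of the trend is more dependable than any cutoff, and very low glucose may itself contribute to death. Repeat the series after changing density, volume, glial content or alternative fuels. These concentrations are not established for acute treatments, slices, other cell types or animals.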